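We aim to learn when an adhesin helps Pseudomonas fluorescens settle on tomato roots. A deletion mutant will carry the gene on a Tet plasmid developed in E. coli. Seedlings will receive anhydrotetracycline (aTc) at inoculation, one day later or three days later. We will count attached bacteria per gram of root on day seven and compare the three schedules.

Root counts reflect when the adhesin is actually made, which follows the dosing schedule only if the gene is silent beforehand. Otherwise, all three groups could look alike even if timing matters greatly.

In an EM42-derived P. putida strain, one TetR/PtetA cassette is almost fully active without aTc, despite low copy number and proper regulation in E. coli. Other Tet designs are inducible in P. putida, with outcomes varying by lab. For P. fluorescens, this is a reason to test.

We will first put GFP in our exact cassette and backbone. Three independent transformants each of our mutant and E. coli will grow for 2 h with and without 0.5 µM aTc. We will subtract each host's empty-vector fluorescence per OD, then divide induced by uninduced values. Induction in E. coli will confirm that the plasmid and aTc work.

Bright untreated mutant cells will send us to try another regulator and repeat the test. We will inoculate seedlings only with a construct that is near background untreated and bright after induction.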